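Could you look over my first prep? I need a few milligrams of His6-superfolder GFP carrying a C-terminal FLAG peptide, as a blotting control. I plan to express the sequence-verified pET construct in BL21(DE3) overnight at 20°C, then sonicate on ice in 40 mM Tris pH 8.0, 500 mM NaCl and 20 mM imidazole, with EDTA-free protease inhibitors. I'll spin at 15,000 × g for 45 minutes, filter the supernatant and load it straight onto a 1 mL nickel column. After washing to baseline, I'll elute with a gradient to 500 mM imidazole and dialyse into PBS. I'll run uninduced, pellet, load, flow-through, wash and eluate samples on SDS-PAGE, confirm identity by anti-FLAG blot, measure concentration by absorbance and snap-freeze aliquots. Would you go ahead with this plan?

Superfolder GFP is a forgiving protein, and overnight expression at 20°C should favour soluble, mature material. A few milligrams is well within the usual capacity of a 1 mL nickel column, so the useful question is whether any ingredient interferes with the tags or the readout.

The lysis buffer looks compatible. Tris can coordinate nickel weakly, but 40 mM is ordinarily tolerated, and 20 mM imidazole should suppress contaminants without preventing His6 binding. The inhibitors contain no EDTA to strip the metal. FLAG is acidic and might associate with basic proteins, but 500 mM salt weakens such interactions. The pH of Tris rises on cooling, although not enough to threaten this protein or its binding.

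Loading without a nuclease could cause trouble if the lysate remained viscous. However, sonication shears DNA, and the long spin followed by filtration should remove material likely to block the column. The green colour also makes losses in the pellet, filter or flow-through easy to notice.

An exposed C-terminal peptide could be clipped, leaving fluorescent protein that still binds nickel but lacks FLAG. Cold handling, inhibitors and the protease deficiencies of BL21 make extensive clipping unlikely, and the planned blot checks that the epitope is present. The common M2 antibody recognises FLAG at this position. Incompletely denatured GFP can migrate unexpectedly, but ordinary heating in SDS sample buffer deals with that.

Imidazole can contribute to absorbance at 280 nm, yet dialysis comes before the measurement, and the remaining error should be immaterial for a blotting control. PBS can become more acidic during freezing, but snap-freezing limits the exposure, and a linear epitope does not depend on preserved folding or fluorescence.

None of these risks is substantial enough to justify altering the procedure, so the prep should go ahead as planned. It is very likely to provide a suitable control, and the fractions already being collected would locate any unexpected loss.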